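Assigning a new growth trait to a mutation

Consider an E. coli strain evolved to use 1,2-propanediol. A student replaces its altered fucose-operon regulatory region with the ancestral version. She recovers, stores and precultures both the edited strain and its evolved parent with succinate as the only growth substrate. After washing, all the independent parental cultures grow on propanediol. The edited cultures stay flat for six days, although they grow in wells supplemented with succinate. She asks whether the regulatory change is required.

Such a test can mislead when the preculture contains the test substrate. New mutants able to use it may then multiply beforehand and make a necessary allele appear dispensable, and the remedy is to preculture on another substrate. These cells, however, first met propanediol in the assay, so it cannot have enriched anything earlier. The student should keep her procedure and read the curves in the ordinary way. The parent grows, while the edited cells are alive but cannot grow on propanediol. This supports a requirement for the regulatory change in this background.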